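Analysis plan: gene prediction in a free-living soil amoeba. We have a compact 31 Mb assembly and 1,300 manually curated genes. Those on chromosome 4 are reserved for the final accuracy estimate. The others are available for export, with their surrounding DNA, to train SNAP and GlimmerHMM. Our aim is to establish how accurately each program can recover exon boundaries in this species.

Both programs learn intergenic sequence from that surrounding DNA, and its length can matter as much as gene count. Long flanks can cost SNAP up to about ten points of exon accuracy while barely affecting GlimmerHMM, so one default export could mislead us. Because evidence across genomes is thin, we will train both on identical genes with 250, 500 and 1,000 bases per side. Each program will keep the length giving its best exon sensitivity and specificity on separate tuning genes. We will then score chromosome 4 once.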